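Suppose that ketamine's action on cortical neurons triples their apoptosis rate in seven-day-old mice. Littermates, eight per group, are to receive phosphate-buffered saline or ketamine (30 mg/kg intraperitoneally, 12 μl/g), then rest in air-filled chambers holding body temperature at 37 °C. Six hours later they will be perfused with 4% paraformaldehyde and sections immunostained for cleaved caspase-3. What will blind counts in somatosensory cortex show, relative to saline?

Let's follow a pup weighing about 4 g. We lift it from the nest and inject roughly 50 μl, a volume it tolerates and that its saline littermate also receives. Within minutes ketamine reaches the cortex and blocks NMDA receptors, depriving developing neurons of activity that supports their survival. The pup is sedated, then recovers over the next hour or two as the drug clears.

During that stretch, we should ask whether it breathes well enough, since oxygen shortage or carbon dioxide build-up could add deaths that we would blame on direct drug action. That would take substantial, sustained respiratory depression. However, 30 mg/kg is well below a surgical anaesthetic dose for a mouse, ketamine largely preserves respiratory drive, and we have added no second sedative. Neonatal brains also tolerate mild hypoxia well, so an appreciable contribution is unlikely.

The pup then spends the remaining hours away from its mother. Cooling could alter both drug clearance and cell death, but we are holding its body at 37 °C. Hunger and separation may raise background apoptosis slightly, but both groups experience them, and they would need to add many deaths to obscure a tripling.

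Now let's follow a neuron that has committed to dying. Will it still be visible when we look? At this age caspase-3 activation develops within a few hours, and labelled cells persist for some hours before they break up and are cleared. Six hours falls within that window, even though most of the drug has gone, and perfusion fixes the cells in that state.

We should therefore expect roughly three times as many cleaved caspase-3-positive neurons in somatosensory cortex after ketamine as after saline. The saline sections will show scattered positive cells from normal developmental death, and the excess above them can reasonably be attributed to ketamine's action on the neurons.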